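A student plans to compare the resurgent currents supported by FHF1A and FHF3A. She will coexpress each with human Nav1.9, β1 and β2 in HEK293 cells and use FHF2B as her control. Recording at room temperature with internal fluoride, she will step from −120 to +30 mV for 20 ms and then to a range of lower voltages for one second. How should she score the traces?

**1. Why might the largest current after the tail mislead her?**

All three groups will develop a slow current that persists through the step. Only the two A-type FHFs add fast resurgence. A search across the whole step can select the slow component, making FHF2B look positive and distorting the comparison between FHF1A and FHF3A.

**2. What should she measure?**

She should remove linear leak estimated where channels are closed, then superimpose normalized traces to find the early hump missing with FHF2B. It is clearest around −85 mV. Her score is the largest inward current from 4 ms until just before the slow rise, divided by the peak transient at −30 mV. This starting time is a usable compromise, though the real peak may precede it.

**3. Should she subtract the late current as background?**

No. It is likely to be window current, with a distinct persistent gating mode still possible, but in either case it builds after the hump. Subtraction would make resurgence too small. She should read it after 990 ms and present it as its own result.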